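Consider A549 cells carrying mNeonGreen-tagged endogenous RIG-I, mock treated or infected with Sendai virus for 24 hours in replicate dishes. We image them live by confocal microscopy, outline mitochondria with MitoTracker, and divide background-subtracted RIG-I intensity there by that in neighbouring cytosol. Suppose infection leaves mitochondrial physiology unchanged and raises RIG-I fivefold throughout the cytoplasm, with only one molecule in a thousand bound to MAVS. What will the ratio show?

We will see a ratio close to 1 in both mock-treated and infected cells, with no convincing mitochondrial enrichment after infection. The infected cells will be about five times brighter, but that increase applies to both the mitochondrial outlines and the neighbouring cytosol, so it cancels when we divide.

We might wonder whether the MAVS-bound molecules could still stand out, since they are concentrated in a small part of the cell. If our outlines enclose roughly 5 to 10% of the cytoplasmic volume, placing 0.1% of all RIG-I there adds only about 1 to 2% to the local signal. A shift from 1.00 to around 1.01 or 1.02 would be lost in ordinary variation between cells and in the placement of the outlines. We would need a bound fraction at least ten times larger to expect a clear change.

Free RIG-I dominates the measurement because mitochondria are about as narrow as the confocal resolution limit and thinner than the optical section, so each outline includes plenty of surrounding cytosol. Exclusion of RIG-I from the mitochondrial interior may pull the ratio somewhat below 1, but with the mitochondria unchanged, that effect and the MitoTracker labelling will be alike in both groups.

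We therefore expect a strong rise in overall fluorescence and an essentially flat ratio, even while a small pool of RIG-I is bound to MAVS and signalling.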